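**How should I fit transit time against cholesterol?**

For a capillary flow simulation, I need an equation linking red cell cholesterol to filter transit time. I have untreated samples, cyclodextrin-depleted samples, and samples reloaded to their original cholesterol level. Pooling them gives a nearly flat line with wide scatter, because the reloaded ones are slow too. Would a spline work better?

**Best answer**

No curve will fix this if equal cholesterol hides different membranes. Reloading can normalize content while rim cholesterol domains stay absent and transit stays slow. Before pooling, label fresh, live cells from each group with mCherry-D4 and count rim and central domains by confocal microscopy at one temperature. Treat reloaded cells as restored only if content, counts and the rim's share of domains fall within preset limits from untreated replicates. Otherwise, model them separately. Evidence is limited and causation unproven, so check the association in your samples before simulating it.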